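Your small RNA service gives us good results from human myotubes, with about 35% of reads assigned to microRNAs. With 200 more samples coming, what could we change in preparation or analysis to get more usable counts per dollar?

Start by finding out what the other 65% is, using your existing data. A 35% microRNA fraction is respectable, and raising it to 50% saves only 30% of sequencing costs, so depth and library costs may matter more. I'd work in this order.

1. Classify the remaining reads as adapter dimers, short inserts, rRNA, tRNA, other RNA or unmapped. Many unassigned reads around 22 nt suggest an analysis problem. Check adapter and random base trimming, allow isomiR end variation, and retain reads mapping to identical mature sequences, since miR-1 and miR-133a each come from two loci.

2. Downsample to one, two and five million microRNA reads and repeat your comparisons. Two million, or about six million raw reads at your current yield, is often enough unless rare microRNAs matter.

3. Multiplex to that depth with unique dual indexes. Single reads of 50 to 75 bases usually suffice, but check where any UMI sits. A shallow run lets you rebalance the pool first.

4. Fix the largest contaminant. For dimers, dilute the adapters and keep RNA input consistent. For rRNA fragments, wash off dead cells and lyse promptly, before myotubes start detaching. For tRNA halves and longer species, tighten size selection to inserts of about 18 to 26 nt. Gel purifying indexed pools keeps this cheap.

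5. Compare quotes for plate based preparation, and pilot half volume reactions if library construction dominates the bill.

6. Check how much miR-1, miR-133 and miR-206 consume. Blocking oligos can free reads for rarer species, but you lose measurement of these differentiation markers and may affect related microRNAs.

Test any preparation change on six to eight existing RNAs, judging it by cost per sample and the number of microRNAs reliably quantified. Then fix the protocol, balance conditions and differentiation batches across plates, and include a common reference RNA on each. If you need to combine old and new data, keep the same kit, because ligation biases differ.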